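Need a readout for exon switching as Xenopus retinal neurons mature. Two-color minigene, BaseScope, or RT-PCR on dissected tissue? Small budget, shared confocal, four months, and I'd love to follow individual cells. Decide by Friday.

I'd choose the two-color minigene, backed by a little RT-PCR. It is the only option that follows living cells, and Xenopus embryos are cheap to electroporate.

1. In weeks 1 to 3, run RT-PCR with flanking primers on about 20 eyes per stage, at roughly stages 28, 33/34, 37/38 and 41. This confirms the switch and tells you when to image.
2. Meanwhile, clone the exon with its flanking introns, or about 300 to 500 bp of each intron end, into a reporter with fast-maturing fluorophores.
3. In month two, electroporate eye primordia around stages 26 to 28 with about 1 µg/µl plasmid, aiming for sparse labeling. Check by RT-PCR that the reporter switches like the endogenous gene.
4. Spend the remaining time imaging the same cells once or twice daily, which suits a shared confocal. Eye pigment gets in the way, so use albinos or retinal explants.

Stable fluorescent proteins lag behind splicing by hours or more, so trust the appearance of the new color over loss of the old.

If the reporter isn't working by week eight, fall back on staged RT-PCR. BaseScope is better if you need endogenous splicing by cell type, but it is costly and gives only fixed snapshots.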